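Dear colleague,

Endosomes carrying the peptide-trimming enzyme IRAP can almost vanish when dendritic cells are depleted of Sec22b, possibly through misrouting. The depletion is meant to block a different delivery route, but losing IRAP itself impairs antigen presentation, so that route may receive undue credit. One intervention can bring down two things that share machinery. Keep this in mind as we turn to your project.

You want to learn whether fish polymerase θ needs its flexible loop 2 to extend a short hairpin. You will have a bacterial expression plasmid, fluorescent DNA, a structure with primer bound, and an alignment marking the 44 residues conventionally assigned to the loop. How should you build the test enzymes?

Cutting out everything marked would be your Sec22b depletion. The flexible body is the intended route, and the ordered edges are the overlooked endosomes. Lose both, and the body will seem more necessary than it is.

Here the second casualty is known. The conventional deletion ends on R2448, an arginine that contacts the primer. Removing all 44 residues severely impairs hairpin extension, whereas keeping that one gives roughly wild-type activity.

Mark the substrate contacts near both endpoints, and make your main deletion inside them. Include the conventional deletion only with its R2448 add-back, and make R2448A in the intact protein. Titrate everything over a thousandfold range. If the interior deletion and add-back work while R2448A falters, report that the hinge matters and the body is dispensable on this hairpin.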